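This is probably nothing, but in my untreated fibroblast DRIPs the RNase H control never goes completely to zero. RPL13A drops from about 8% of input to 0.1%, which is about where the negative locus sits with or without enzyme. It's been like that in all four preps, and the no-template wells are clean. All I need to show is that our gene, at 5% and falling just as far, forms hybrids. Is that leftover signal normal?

Yes, that's normal, and your control is working well. A little DNA sticks to the beads and antibody whether or not it contains a hybrid, and qPCR is sensitive enough to see it. Your negative locus puts that background at about 0.1%, so RNase H has taken RPL13A as low as it can go. There's no reason to add more enzyme, digest longer or change the washes.

Your gene is about 50-fold above background and loses about 98% of its signal with RNase H. Across four preps, that is good evidence that it forms hybrids, and I'd write it up as follows:

1. Plot percent input for your gene, RPL13A and the negative locus, each with and without RNase H, showing the four preps as individual points.

2. Leave the background unsubtracted, since the drop to the level of the negative locus is part of your evidence. A log axis will keep the low values visible.

3. If you need a statistic, use a paired t test on log-transformed percent input with and without enzyme, averaging technical wells so that each prep counts once.

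For the text, you could say, "DRIP-qPCR detected RNA:DNA hybrids at this locus (approximately 5% of input), and RNase H pretreatment reduced the signal to the level of a negative control region."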